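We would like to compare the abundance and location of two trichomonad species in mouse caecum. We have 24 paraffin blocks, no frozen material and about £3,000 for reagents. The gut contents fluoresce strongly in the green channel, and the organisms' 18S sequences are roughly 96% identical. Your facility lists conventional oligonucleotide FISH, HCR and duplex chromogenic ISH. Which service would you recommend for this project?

I'd recommend conventional oligonucleotide FISH with red and far-red labels. Trichomonads are rich in rRNA, so amplification is usually unnecessary, and 96% identity leaves roughly 60 differences in the 18S, normally enough for short, species-specific probes. Reagents should fit comfortably within £3,000.

- Target sites with at least two or three central mismatches, label the probes with Cy3 and Cy5, and add unlabelled competitors if they cross-react.
- Pilot two or three blocks using 4 to 5 µm sections and 20 to 50% formamide at 46°C. Include single-species material, a nonsense probe and an unstained section, since gut contents can also fluoresce red.
- For the full set, count cells per unit area at three levels per block, scoring lumen, mucosal surface and crypts separately. Leave green unlabelled to help identify debris.
- Run a trichomonad-wide probe on an adjacent section of every block, since species probes can pass their controls yet miss cells, skewing the comparison. If the two counts together fall short of that total by more than repeat sections vary, report each as a fraction of the total and the remainder as unassigned.

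HCR is the fallback if the pilot signal is weak, although few sites may be distinctive enough for its paired probes. Duplex chromogenic ISH is better if autofluorescence persists into the far red, but custom probes and kits could consume most of your budget, and the supplier would need to confirm discrimination.

To start, please send both sequences and the fixation details. Formalin preserves mucus poorly, so distance from the epithelium may be your most reliable measure of location.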